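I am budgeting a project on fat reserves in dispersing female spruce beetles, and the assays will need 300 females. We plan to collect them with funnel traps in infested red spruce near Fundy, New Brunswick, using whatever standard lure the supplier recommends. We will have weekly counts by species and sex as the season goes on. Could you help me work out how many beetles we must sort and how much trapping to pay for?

Settle the bait first, because it dominates the budget. In infested New Brunswick stands, the commercial Atlantic lure forfeits roughly three-quarters or more of the spruce beetles available with MCOL, seudenol and spruce terpenes. The blend raises catches of both sexes and takes far fewer *Thanasimus dubius* predators.

Specify racemic MCOL and racemic seudenol at 2 to 4 mg per day each, plus terpenes at 120 to 130 mg per day, all at 25°C, without frontalin.

Now work backwards. Females are about a quarter of the spruce beetle catch, so 300 females requires about 1,200 spruce beetles. Eastern larch beetle can be a quarter of the *Dendroctonus*, so allow for sorting 1,200 / 0.75 = 1,600, and confirm the species before any assay.

Absolute catch depends on your stand and the weather. Divide the females still needed by your early catch of females per trap-week to estimate the remaining effort, and keep spare traps because the flight will tail off. Budget for the blend and for identifying at least 1,600 beetles, plus a margin for damaged specimens.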